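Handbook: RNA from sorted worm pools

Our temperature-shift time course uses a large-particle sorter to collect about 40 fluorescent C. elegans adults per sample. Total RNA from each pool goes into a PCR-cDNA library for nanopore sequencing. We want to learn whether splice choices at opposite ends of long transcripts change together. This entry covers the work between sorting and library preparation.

Bead-mill the sorted animals while they are still whole. Do not soften them in warm detergent and proteinase K, because that incubation can fragment RNA, and subsequent shearing and column cleanup cannot repair it. Milling alone recovers about as much RNA and preserves the long molecules needed to link distant splice sites.

1. Rehearse on three spare pools of roughly 30 adults. Support for TissueLyser milling with RNeasy purification is limited, and the buffer, beads and settings given here are only starting values.
2. Before sorting, load mill-safe tubes with one RNase-free 5 mm steel bead and 350 µL of RLT containing 1% beta-mercaptoethanol. The guanidine will disable nucleases as tissue breaks open.
3. Transfer each washed pool with very little fluid, to avoid diluting the buffer, and verify that the animals arrived.
4. Mill straight away at room temperature and 20–30 Hz for 2 minutes. Turn the rack around and run another 2 minutes to even out disruption. Promptness matters because slow lysis probably gives nucleases time to work.
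5. Pellet debris at top speed for 3 minutes and recover the liquid. It can wait at −80°C for later time points.
6. Mix with one volume of 70% ethanol to promote binding, purify on an RNeasy column, and use the minimum elution volume to keep the RNA concentrated.
7. Measure yield fluorometrically and run capillary electrophoresis, since concentration cannot reveal breakage. Look for crisp ribosomal peaks and an RNA Quality Number of 8 or above.
8. Treat leftover carcasses or poor recovery with longer milling or smaller beads. Treat poor integrity by cutting waiting time and warming.
9. Carry a control pool through each batch, and inspect cDNA lengths and gene-body coverage. Broken RNA skews oligo(dT)-primed reads toward 3′ ends, which could pass for an effect of the temperature shift.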